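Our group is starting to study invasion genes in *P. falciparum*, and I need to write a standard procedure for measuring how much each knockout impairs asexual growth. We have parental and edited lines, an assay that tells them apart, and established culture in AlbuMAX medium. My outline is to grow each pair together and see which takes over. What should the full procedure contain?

A selection coefficient describes a genotype in a particular environment, and the medium supplement is part of that environment. An invasion knockout that lingers for weeks in AlbuMAX can be nearly eliminated in human serum. Changing supplements can even reverse which of two strains wins. Your procedure should therefore require both media in parallel.

1. Make a single base of RPMI 1640, HEPES, glutamine and hypoxanthine. Complete one portion with 10% non-immune, blood-group-compatible human serum and another with 0.5% AlbuMAX II. Preferably, combine some of each 50:50 for a third condition.
2. Reserve enough of each supplement lot for the whole run, and record whether the serum was heat-inactivated. Use matching erythrocytes and handling throughout.
3. Pre-adapt every line, unmixed, for two cycles in each condition. Otherwise, a temporary response to new medium could pass for a lasting defect.
4. Seed replicate wells with equal numbers of synchronized parent and knockout rings. Use 5 mL at 5% hematocrit and 1% parasitemia, change medium daily, and dilute regularly to 1%.
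5. Collect a starting sample and one per cycle for seven or eight cycles. Sparse sampling can miss most of a steep decline.
6. Determine the knockout fraction p, having calibrated your assay against known DNA mixtures. Exclude values it cannot quantify.
7. Fit ln[p/(1−p)] = a − st for each well, where t counts 48-hour cycles and s is the cost. Present s separately for each medium, and test the cycle-by-medium interaction. A blend that falls between the other two strengthens the case for a supplement effect.
8. Confirm with a fresh serum pool and a different erythrocyte donor, including a complemented line or independent clone in both media.

Direct evidence covers very few knockouts, so do not assume that every gene responds or that serum always increases costs. Move a line to AlbuMAX alone once its estimates agree closely. Null findings cover only the conditions tested, and none of these cultures establishes fitness in patients.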